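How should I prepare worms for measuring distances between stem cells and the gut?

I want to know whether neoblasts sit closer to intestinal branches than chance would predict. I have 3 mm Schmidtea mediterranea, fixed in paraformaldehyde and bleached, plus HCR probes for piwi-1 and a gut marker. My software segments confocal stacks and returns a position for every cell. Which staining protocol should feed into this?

Best answer: Dim interior cells escape segmentation and bias your distances, so soak the bleached worms in DEEP-Clear S1 for 30 minutes at 37°C before hybridizing. It markedly improves both deep labeling and cell brightness. The customary proteinase K digestion mainly helps penetration and adds nothing after S1. Wash probes out at room temperature instead of 37°C for roughly triple the signal, checking specificity with irradiated worms. Mount in ProLong Glass, never Scale S4, which abolishes the fluorescence. Before calculating distances, compare automated and manual counts in single deep planes.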